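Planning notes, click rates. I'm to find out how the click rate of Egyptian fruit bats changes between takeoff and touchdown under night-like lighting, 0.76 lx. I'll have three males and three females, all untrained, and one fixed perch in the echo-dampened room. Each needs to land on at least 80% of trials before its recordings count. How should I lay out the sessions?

I should teach all six at 28 lx and bring in the night lighting afterward. Using 0.76 lx throughout looks tidier, but I'd spend about 100 trials per bat and still be under my threshold. With a lit start, both sexes reach it and then recover it quickly in the dim room. Perhaps seeing the room helps them memorize it, though easier or longer practice could explain the benefit too. My schedule is the same either way.

The first block runs until a bat has two days in a row at 80% or better. The second is another 90 or so lit trials, which I'll keep because I can't assume an earlier switch would work. The third is retraining to that same standard at 0.76 lx.

The perch stays put through all three, since they steer by their memory of it. I'll tape its position on the floor. For recording, I'll budget about 50 flights for every 40 landings I need, and count clicks separately for repeated approaches. Monday's session goes in the calendar at 28 lx.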